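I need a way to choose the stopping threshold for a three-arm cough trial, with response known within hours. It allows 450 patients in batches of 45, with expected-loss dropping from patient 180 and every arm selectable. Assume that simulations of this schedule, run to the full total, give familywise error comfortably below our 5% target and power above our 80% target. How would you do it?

Pending outcomes won't distort your interim decisions when responses arrive so quickly. You do, however, have options that can stop accumulating evidence and still be chosen.

That arrangement can inflate false positives, probably by preserving early flukes, and threshold tuning is premature if dropping has already taken error over target. But your assumed error rate includes dropping, on the very schedule that you will use. Starting at 180 therefore meets the condition for moving on, and the first stage can stay as it is.

Use the ordinary grid search. Store each stage's expected gain and best decision under the null and the alternative. Replay those trials over values of C/Q, the cost of a stage divided by the loss from a wrong decision, stopping whenever the gain is at most that value. Take the largest meeting both targets, and validate it on fresh simulations as usual.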